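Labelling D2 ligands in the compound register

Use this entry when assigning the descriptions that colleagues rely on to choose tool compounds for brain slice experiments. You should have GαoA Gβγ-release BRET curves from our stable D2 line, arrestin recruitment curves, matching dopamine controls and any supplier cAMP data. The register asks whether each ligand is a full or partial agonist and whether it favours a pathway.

1. Expect GαoA maxima of 95-100%, even from weak agonists listed as cAMP-inactive. Spare receptors saturate the sensor, so height cannot justify "full agonist".
2. Check whether aripiprazole, a weak agonist, matches dopamine, because saturation is not found in every lab.
3. Assign efficacy from Gαi1 or arrestin curves, since lower amplification exposes differences.
4. Fit the operational model and subtract dopamine's transduction coefficient, log(τ/KA), from the ligand's within each pathway to cancel amplification.
5. Enter "biased" only if those differences differ significantly, since unbiased ligands can pair full GαoA responses with weak arrestin recruitment.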